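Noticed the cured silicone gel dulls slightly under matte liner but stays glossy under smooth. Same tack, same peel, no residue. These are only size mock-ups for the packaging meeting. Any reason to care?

No, there's no reason to care for size mock-ups. Silicone gel copies the texture of whatever it sits against, so a matte liner leaves a microscopically rough surface that scatters light, while a smooth one leaves it glossy. Unchanged tack and peel with no residue fit a purely cosmetic difference.

Use whichever liner is handy. If people will be peeling them at the meeting, use the same one throughout so the finish doesn't distract from the sizes.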